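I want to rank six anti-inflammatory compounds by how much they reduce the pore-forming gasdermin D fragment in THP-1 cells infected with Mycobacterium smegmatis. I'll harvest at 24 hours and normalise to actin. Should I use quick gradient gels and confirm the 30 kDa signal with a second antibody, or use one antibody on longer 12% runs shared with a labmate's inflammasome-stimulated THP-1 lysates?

Your ranking rests on one size window in a sample where a protein may be cut in several ways. Pieces of similar length crowd together, and because they share most of their structure, they also share detection sites. The protease SPRTN shows how this misleads: it can trim so little from histone H1 that the product runs with the intact protein and still binds most antibodies, hiding the cut.

For you, the risk is that a second gasdermin D piece gets counted as the active one. A compound that removed only the active fragment would look weaker than it is, and you might discard it.

Take the longer runs. Mycobacteria-infected THP-1 cells can give two bands at 30–32 kDa, of which only the upper matches the pore-forming fragment. Two different antibodies detect both, so their agreement settles nothing. Make sure every gel carries lysate from differentiated THP-1 cells given 100 ng/mL LPS for four hours, then 20 µM nigericin for 30 minutes. Load 20 µg per lane, expose briefly, and rank the compounds using only the band that co-migrates with that control.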